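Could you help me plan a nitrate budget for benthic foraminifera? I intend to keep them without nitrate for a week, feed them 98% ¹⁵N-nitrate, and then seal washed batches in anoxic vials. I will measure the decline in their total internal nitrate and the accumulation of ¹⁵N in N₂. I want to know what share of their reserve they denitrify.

Build the plan around the reserve's actual enrichment. In a marine diatom, starving and reloading with nearly pure tracer can leave stored nitrate only about half labeled, so labeled products understate conversion. Treat labeling in your foraminifera as unknown until measured.

At time zero, wash three batches in nitrate-free saline of matching salinity and measure both their ¹⁵N-nitrate and their total nitrate. The first divided by the second is f. Divide the ¹⁵N recovered in N₂ by f, and report that amount over the total nitrate lost as the share denitrified.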